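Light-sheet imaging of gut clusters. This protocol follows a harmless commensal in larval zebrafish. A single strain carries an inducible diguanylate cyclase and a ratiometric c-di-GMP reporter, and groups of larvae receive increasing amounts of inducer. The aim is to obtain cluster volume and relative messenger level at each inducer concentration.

1. At every concentration, colonize additional larvae with a version carrying constitutive GFP instead of the reporter. Match inoculum and timing so that only the label differs.
2. Take volumes and counts from these larvae, because a strongly induced reporter may disperse clusters even if it behaves in culture.
3. Compare volume, number and compactness between versions, highest induction first. Evidence is sparse, and no safe threshold is known.
4. Accept ratios only at concentrations where morphology matches. Mark the rest unreliable, since they describe disturbed bacteria.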